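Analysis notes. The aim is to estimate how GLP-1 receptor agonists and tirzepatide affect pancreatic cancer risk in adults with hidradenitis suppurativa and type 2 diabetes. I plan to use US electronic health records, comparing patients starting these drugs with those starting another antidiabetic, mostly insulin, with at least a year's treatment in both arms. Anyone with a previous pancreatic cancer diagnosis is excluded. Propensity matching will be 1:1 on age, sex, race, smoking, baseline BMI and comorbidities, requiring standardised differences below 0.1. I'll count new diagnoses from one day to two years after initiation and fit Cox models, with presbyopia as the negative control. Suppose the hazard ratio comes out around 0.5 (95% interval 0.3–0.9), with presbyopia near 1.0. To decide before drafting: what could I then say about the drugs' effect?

The main question is why someone starts insulin. Undiagnosed pancreatic cancer often worsens glucose control and causes weight loss in the months to two or three years before diagnosis. A patient with rising HbA1c and falling weight is likely to receive insulin and unlikely to receive a weight-reducing drug. My comparator arm would therefore start with more hidden cancers, pushing the hazard ratio below 1 even if the drugs did nothing.

This could account for the whole result. Two-year incidence is roughly one or two per thousand, so a similar number of extra hidden cancers among comparators would halve the ratio. Pancreatic tumours also take many years to develop, so most diagnosed in my window would already exist at initiation.

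My safeguards don't remove this. Excluding previous diagnoses misses occult disease, and baseline BMI misses weight trajectory. Requiring a year's treatment drops early deaths in both arms, but retains first-year diagnoses in survivors and cancers surfacing in year two. Presbyopia is unrelated to this prescribing decision, so it would sit near 1.0 regardless.

I should use a comparator started at a similar stage, such as SGLT2 inhibitors, match on HbA1c, diabetes duration and recent weight change, and extend follow-up so that I can discard the first two to three years.

As designed, I could report fewer diagnoses than among mostly insulin-treated patients, but I could not say that the drugs reduce pancreatic cancer risk.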